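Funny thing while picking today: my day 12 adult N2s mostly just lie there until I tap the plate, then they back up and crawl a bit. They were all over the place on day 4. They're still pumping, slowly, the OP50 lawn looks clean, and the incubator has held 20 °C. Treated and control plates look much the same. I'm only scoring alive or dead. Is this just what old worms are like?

Yes, that's just what old worms are like. By day 12 of adulthood at 20 °C, many N2s have largely stopped moving on their own and pump much more slowly, as their neurons and muscles decline. Backing up after a tap is a normal response, and with a clean lawn and steady temperature I wouldn't change anything. Median survival is commonly around 15 to 20 days of adulthood, so expect deaths to pick up over the coming week.

Scoring does get trickier from here, because live worms will soon stop responding to a tap. Touch the head gently with the pick, then the tail, and watch for several seconds under higher magnification. Any movement, even a nose twitch or a pump, counts as alive. Remove the dead ones as you score them, and censor worms that bag, rupture or dry on the wall, using the same rule for both groups. Old worms are fragile, so transfer them only when food or contamination requires it, and check the lawn edge and any burrows before calling one missing.

It's also too early to read much into treated and control plates looking alike. A modest lifespan difference is rarely visible by eye and may only emerge once most of the deaths are in.

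Alive or dead is all you need for a survival curve. If you'd also like to know whether the treatment keeps them active longer, you can tally three classes as you go: moving spontaneously, crawling only when prodded, and moving just the head or tail. It adds a few minutes per session, and is best done with the plates coded and before any picking disturbs them. Starting now would be exploratory, but it would tell you whether to score movement from early adulthood next time.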